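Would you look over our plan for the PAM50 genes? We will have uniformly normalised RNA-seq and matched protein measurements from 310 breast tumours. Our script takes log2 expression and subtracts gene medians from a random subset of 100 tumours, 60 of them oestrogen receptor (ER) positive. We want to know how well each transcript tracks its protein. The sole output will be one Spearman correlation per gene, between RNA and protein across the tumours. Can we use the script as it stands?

Yes. The random subset matters when centred profiles are used to assign PAM50 subtypes. That calculation correlates one tumour with each centroid across genes. A new subset shifts different genes by different amounts, which alters their ranks within the tumour and flips calls that are nearly tied. Subtyping therefore calls for recentring on equally weighted subtype means and classifying again.

Your correlations run across tumours, one gene at a time. For any given gene, the script subtracts the same number from all 310 values. The tumour with the most ESR1 RNA still has the most afterwards, and every other tumour keeps its place too. Spearman correlation uses only those ranks, so every possible subset gives exactly the same answer.

Here is the plan.

1. Match the RNA and protein records by tumour identifier, and map each PAM50 gene to its protein.
2. Run the existing script on the normalised log2 expression values, drawing 60 ER-positive and 40 ER-negative tumours once and subtracting their gene medians from the whole cohort.
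3. For each gene, take the tumours with both an RNA and a protein value, and note how many there are. List any protein that was not measured as unavailable.
4. Rank those tumours by RNA and separately by protein, giving tied values their average rank. The Pearson correlation of the two sets of ranks is the Spearman coefficient.
5. Tabulate the genes in order of their coefficients, with the number of tumours beside each. A coefficient near one means that the transcript and protein order the tumours almost identically.

Go ahead with the script unchanged, and report the per-gene correlations from that single run.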